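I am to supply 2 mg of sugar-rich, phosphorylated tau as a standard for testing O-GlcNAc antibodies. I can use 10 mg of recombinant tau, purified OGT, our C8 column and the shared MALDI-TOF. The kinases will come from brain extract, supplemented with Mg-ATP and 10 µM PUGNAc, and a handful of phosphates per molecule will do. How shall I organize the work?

The obvious fear is that the extract will strip off the sugar, but PUGNAc is there to inhibit its O-GlcNAcase. More awkward is that I must sort molecules by one faint property while also altering them unevenly in another. Variation in the second can drown out the first.

The extract will scatter phosphates over different sites, probably obscuring the little shift that GlcNAc produces on the column. Even four or five phosphates leave no detectable C8 enrichment. My standard would keep its crude occupancy, and a decent antibody might look insensitive.

So I must enrich while the tau is unphosphorylated, and forgo the modest 1.4-fold help that heavy phosphorylation gives OGT. I'll glycosylate for three days at 31°C, cut narrow C8 fractions, and count sugars as mass gain divided by 203 Da. Poor fractions get desalted, glycosylated again and rerun. Since sugar has little effect on overall phosphorylation, only the desalted, enriched pool meets the extract, to which I'll add 1 µM okadaic acid to block its phosphatases. After that I'll heat, spin, desalt and keep everything.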